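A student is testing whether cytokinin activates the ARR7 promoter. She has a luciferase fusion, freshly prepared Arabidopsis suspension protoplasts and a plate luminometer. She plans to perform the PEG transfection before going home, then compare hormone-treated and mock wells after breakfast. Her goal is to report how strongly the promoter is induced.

Question 1. Overnight recovery is the usual choice, so what is wrong with it here?

It gives plenty of light but can conceal most of the induction. The plasmid is active before any hormone arrives, and old luciferase probably overwhelms the newly made enzyme. She could call the promoter unresponsive even while the cells' own target genes respond normally.

Question 2. How should she run the experiment?

She should transfect early and rest the washed cells for 6 hours at about 25°C. She then sets up at least four wells per condition with 200 µM D-luciferin and measures at 5-minute intervals. One hour later, she adds 1 µM trans-zeatin or mock and continues for up to 10 hours. After confirming similar baselines, she calculates the post-treatment areas (AUC) and reports AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock).

Question 3. How can she tell whether that rest suits her cells?

Six hours is a starting point drawn from one suspension culture. She should compare it with 4 hours, 8 hours and overnight, choosing the largest treatment gap relative to well-to-well scatter, regardless of brightness.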